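Photolabelling is meant to find where a drug binds, by attaching a light-activated analogue to the protein. Sites usually count only if excess drug prevents attachment. With weak, greasy drugs, real sites can fail, possibly because the analogue holds on more tightly.

Organoid counting is meant to find progenitors, but requiring a visible structure misses those that make small clones. Replating the apparently empty wells uncovers them. Both methods mistake failing one requirement for being absent.

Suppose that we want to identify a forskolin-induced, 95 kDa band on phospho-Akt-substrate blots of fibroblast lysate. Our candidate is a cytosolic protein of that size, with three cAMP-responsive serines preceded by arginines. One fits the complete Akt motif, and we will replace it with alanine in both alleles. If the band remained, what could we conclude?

Our requirement is a complete motif, and the other two serines are the unprotected pockets or empty-looking wells. Ignoring them makes the mutant seem invisible to the antibody, so we might dismiss the right protein.

Persistence would exclude neither the candidate nor phosphorylation of that serine. Akt-substrate antibodies can bind PKA-type sites with no −5 arginine, and erasing the band may take several substitutions. Immunoprecipitate wild-type, single-mutant and triple-mutant protein, with and without forskolin, and normalise to the amount recovered. Then examine lysate from triple-mutant cells. If these sites on our candidate account for the induced band, it should disappear there.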